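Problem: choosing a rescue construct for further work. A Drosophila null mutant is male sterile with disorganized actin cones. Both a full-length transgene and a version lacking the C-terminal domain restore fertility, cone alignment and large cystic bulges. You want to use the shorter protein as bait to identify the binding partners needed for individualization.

**Risk:** This choice assumes that the short protein rescues completely. A partial rescue could look identical, since functional cysts supply sperm and aligned cones may leave spermatids unenclosed. Failure on the order of half the cysts can go unseen, though its likelihood is poorly known. Your bait could therefore lack a domain that binds relevant partners.

**Action:** Before any pull-downs, compare both rescue lines with wild type by transmission electron microscopy.

1. Fix an acceptable difference, then cross-section testes from several males per line, two to four days old.
2. Exclude immature cysts, where shared cytoplasm is normal. Keep central ones with differentiated mitochondria and an electron-dense major derivative, using wild type to estimate staging errors.
3. Count cysts containing several axonemes in common cytoplasm.
4. Separately count those whose enclosed spermatids retain excess cytoplasm.

**Decision:** Treat the short construct as sufficient only if both fractions per male match wild type within the chosen difference. If only the full-length version passes, or sections are unavailable, use the full-length bait.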